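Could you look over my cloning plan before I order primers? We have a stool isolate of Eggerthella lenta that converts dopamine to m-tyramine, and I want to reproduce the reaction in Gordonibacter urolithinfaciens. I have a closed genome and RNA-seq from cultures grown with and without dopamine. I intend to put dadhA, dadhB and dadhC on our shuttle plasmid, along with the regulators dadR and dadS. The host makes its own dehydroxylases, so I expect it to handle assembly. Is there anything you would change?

Among the genes that dopamine induces at this locus, annotation is a poor guide to which are necessary. Activity in Gordonibacter requires a helicase-domain protein (dadhD), a hypothetical protein (dadhE), a TorD-like chaperone (dadhF) and two membrane ferredoxins (dadhG and dadhH). The host's own machinery does not replace them, so expect your planned insert to be inactive.

The change that matters most is to let your RNA-seq set the ends of the insert. Mark every neighboring gene that rises with dopamine and clone them all, however irrelevant they sound. Your first construct should carry dadhA–I plus dadR and dadS under native regulation.

Grow it anaerobically with dopamine beside an empty-vector control, and measure m-tyramine by LC–MS/MS. If there is no product, look for DadhA protein. Its absence points toward regulation or dadhD, while its presence suggests faulty maturation or electron transfer.

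Shorten the plasmid only after it works, one gene at a time. The predicted anchor dadhC, dadhI and dadS are each dispensable alone, but you would need to test removing them together.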